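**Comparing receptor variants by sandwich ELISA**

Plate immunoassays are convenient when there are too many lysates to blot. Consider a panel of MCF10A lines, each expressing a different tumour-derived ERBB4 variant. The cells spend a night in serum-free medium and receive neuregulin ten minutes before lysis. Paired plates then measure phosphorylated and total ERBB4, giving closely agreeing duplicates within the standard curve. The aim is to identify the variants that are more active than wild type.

Prepare the lysates after eight days without EGF, as for a growth assay, retaining 10% serum and other supplements, with and without continuous 50 ng/mL neuregulin-1β. Briefly stimulated activating variants can be phosphorylated just like wild type, and no detector can recover a difference absent from the sample. An acute match therefore leaves the question open.

Divide each phospho/total reading by the corresponding wild-type value and look for a reproducible increase. Support for this timing is limited and comes from blots, so confirm that activating S303F exceeds wild type on every plate.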